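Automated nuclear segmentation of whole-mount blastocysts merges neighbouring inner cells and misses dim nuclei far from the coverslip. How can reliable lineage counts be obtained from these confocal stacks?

Use a 3D learned segmenter, such as StarDist or Cellpose, and correct every embryo by hand, which is realistic at blastocyst cell numbers.

- For merged nuclei, segment on the DNA channel, enter the true voxel dimensions and fine-tune on a few corrected stacks. Lamin B1 staining helps with stubborn boundaries.
- For dim nuclei, normalise intensity by depth before segmentation. If they are invisible even by eye, reimage with a water or silicone objective, 1 µm steps and laser power increasing with depth, using spacers to prevent crushing.
- For lineage calls, depth-correct CDX2, NANOG and GATA6 intensities before clustering, and retain double-positive and double-negative classes.

Validate against blinded manual counts of five to ten embryos, including each experimental group, since errors increase in crowded ICMs and can mimic a phenotype.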